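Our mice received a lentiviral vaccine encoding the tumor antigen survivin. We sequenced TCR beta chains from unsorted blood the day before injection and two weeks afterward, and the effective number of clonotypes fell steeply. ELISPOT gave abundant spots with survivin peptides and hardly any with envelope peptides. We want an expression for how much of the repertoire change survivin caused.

Sequence matched empty-vector mice at equal depth and subtract their change. Every expansion alters clonotype frequencies p, so D = exp(−Σ p ln p) registers responses that your ELISPOT never tested. For each mouse, define L = log10(D_after/D_before). Control L reflects preparation, handling and time, while vaccine L also reflects survivin. The antigen estimate is therefore mean L(vaccine) − mean L(empty).

Both terms can approach −1, a tenfold fall, although evidence for that size is limited to one platform. Their difference can thus vanish despite real survivin immunity, so also compare clones above 1% and V/J usage, which may separate the groups better.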